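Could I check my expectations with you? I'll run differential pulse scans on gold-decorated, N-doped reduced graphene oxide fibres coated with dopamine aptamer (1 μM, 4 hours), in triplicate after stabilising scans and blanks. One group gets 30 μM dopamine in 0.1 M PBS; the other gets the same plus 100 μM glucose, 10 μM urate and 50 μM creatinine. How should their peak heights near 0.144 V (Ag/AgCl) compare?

Let's sketch both voltammograms and ask what differs. Dopamine, buffer and electrode preparation match, so their contributions should cancel. The three additives appear on only one side, so any current from them survives blank subtraction.

Urate is our strongest candidate, because it oxidises nearby, at roughly 0.26 V, and we cannot assume the aptamer layer excludes it. That puts it about 115 mV from dopamine. If we take a fairly broad peak, 100 mV wide at half height, only a few percent of its height remains at 0.144 V. With urate at one third of the dopamine concentration and similar sensitivity, we get a rough contribution of 1%. To reach 10%, we would need much broader peaks or about tenfold greater sensitivity to urate. That is unlikely on a coating that favours dopamine, especially as its negative DNA backbone tends to repel urate anions.

Could the other two add current or block the surface? Gold can oxidise glucose, but the reaction is sluggish in neutral, chloride-containing buffer, and 100 μM is little. Creatinine is essentially inactive at this potential, and at 50 μM it is unlikely to displace dopamine from its aptamer.

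We should expect essentially equal peak heights near 0.144 V, probably within a few percent or the scatter between fibres. The mixture may show a small separate peak or shoulder near 0.26 V, so we should draw the baseline without anchoring it on that feature.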